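How can something badly impaired pass for normal? A *Borrelia* mutant that colonises ordinary mice poorly can reach the same numbers as its parent in immunodeficient mice, probably because both bacteria run up against a limit. With a tenfold smaller dose, it falls far behind.

Platelets offer another example. Weakening their myosin motors slightly with a drug takes away much of their pull, yet they spread on glass as usual, probably because spreading demands very little of the motors. Both readouts level off before the underlying ability does.

**Worked case**

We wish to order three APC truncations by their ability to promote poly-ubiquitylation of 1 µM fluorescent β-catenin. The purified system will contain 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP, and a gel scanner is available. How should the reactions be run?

Conversion of a finite substrate must also level off, so ample enzyme will blur differences in speed. Modified β-catenin is our bacterial count or platelet outline. With kinases fully active, AXIN1 alone generates so much that variants look alike and residual APC function is missed.

As with the inoculum, the answer is to make the task harder, although the means is particular to this system. Partial GSK3 inhibition depresses the APC-free reaction disproportionately, giving about sixfold stimulation by wild type. Add roughly 5 µM CHIR-99021 to every tube, including wild-type and no-APC references, start with ATP, and stop at 30 minutes. Verify the dose on the references first, and retitrate whenever ATP or kinase levels change.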